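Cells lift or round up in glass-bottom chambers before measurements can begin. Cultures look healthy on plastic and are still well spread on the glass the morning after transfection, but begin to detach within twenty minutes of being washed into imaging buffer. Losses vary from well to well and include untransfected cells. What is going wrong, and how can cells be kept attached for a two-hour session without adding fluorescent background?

The likeliest cause is the buffer exchange acting on cells that grip glass only weakly. They spread overnight and untransfected cells lift too, so the construct is unlikely to be responsible. First check that the buffer contains calcium and magnesium, because PBS or HBSS without them releases cells on just this timescale. Use HBSS with about 1.3 mM calcium, 1 mM magnesium, 5.5 mM glucose and 20 mM HEPES, at pH 7.4 and close to your medium's osmolality.

The variation between wells also points to shear or brief drying. Prewarm the buffer, handle one well at a time, and pipette slowly down the wall. Do three or four partial exchanges, always leaving the glass covered, and avoid vacuum aspiration. If your buffer has as much bicarbonate as culture medium, it will also turn alkaline in air, so supply CO2 or switch to HEPES.

For a better grip, coat the glass with fibronectin at 10 µg/mL for an hour at 37 °C. Alternatively, use 0.1 mg/mL poly-D-lysine for 30 to 60 minutes, followed by three water rinses. Neither adds appreciable fluorescence. Seed two days ahead and aim for 50 to 70% confluence when measuring, since dense layers peel off in sheets.

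To find the culprit in one chamber, compare an untouched well with wells washed into complete medium, your current buffer and the buffer above. Keep them off the microscope, with CO2 for those in medium, and look after 30 minutes. Losses in all washed wells implicate handling, while losses only in your current buffer implicate its composition. If all survive, check the stage for overheating and evaporation.

If cells still round up, try a low-fluorescence medium such as FluoroBrite DMEM with glutamine and 5% CO2, adding 0.5 to 1% serum if needed and checking background in a cell-free well. Keep the lid on, and exchange each well only 10 to 15 minutes before you measure it.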